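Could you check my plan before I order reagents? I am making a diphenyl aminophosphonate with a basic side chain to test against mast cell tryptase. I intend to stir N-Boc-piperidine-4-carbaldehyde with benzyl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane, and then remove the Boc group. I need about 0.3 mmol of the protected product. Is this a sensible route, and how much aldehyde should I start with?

Your route is sensible, so keep the Boc group.

Boc causes trouble in this Birum-Oleksyszyn condensation when the aldehyde is an open-chain lysine or ornithine precursor. Mono-Boc 5-aminopentanal cyclises through its NH, and the doubly protected version gives 5% or less, possibly because the Lewis acid removes one Boc. That side chain is best carried as an azide. Your nitrogen sits in a piperidine ring and has no NH once protected, so it cannot close onto the aldehyde in that way.

Stir the three components with the copper triflate for about 16 hours at room temperature, then work up and purify as usual. Expect roughly 30–50% for a Boc-piperidine diphenyl ester. At the lower figure, you need 0.3 mmol divided by 0.30, or 1.0 mmol of aldehyde. That range rests on few examples, so try a small portion first.

Remove the Boc with trifluoroacetic acid, and confirm by NMR and mass spectrometry that both phenyl esters remain. Test the product against tryptase by progress curves and jump dilution before calling it irreversible.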